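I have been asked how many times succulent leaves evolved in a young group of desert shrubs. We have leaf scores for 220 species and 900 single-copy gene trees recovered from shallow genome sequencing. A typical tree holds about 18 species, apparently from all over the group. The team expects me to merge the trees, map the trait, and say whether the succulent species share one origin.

Shallow sequencing catches different genes in each plant by chance, leaving every gene tree with a small subset of species. A poor summary could split one succulent clade into several and create false origins, so my main decision is how to build the species tree.

First I will compute the absent fraction for each gene. The typical value is 1 − 18/220, about 92%. I will also chart presence against taxonomy to verify that the gaps are scattered.

Ordinarily I would choose hybrid weighted ASTRAL, keeping weak branches and converting aBayes supports to (3s − 1)/2. That suits scattered losses up to about 60%. From 60% to 80% I would compare it with ASTRAL-III, and around 80% it can be the worse option, even with noisy genes. If the chart reveals clade-restricted loci, I will favor support-weighted ASTRID, remembering that its advantage is unestablished at my sparsity.

Assuming scatter, I will run Asteroid, unweighted ASTER and ASTRAL-III. They get the untouched gene trees, because annotating supports can resolve polytomies arbitrarily. Asteroid tends to be the most accurate of this trio. Since ASTRAL-III itself can go badly wrong above 90% missing, I will expand its search with Asteroid's splits.

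ASTRID offers a fast extra comparison, but it is erratic on such thin data. I will confirm that it imputes unobserved species pairs and read its tree cautiously. Then I will list the conflicting clades.

These cutoffs are provisional, and I know of no direct ranking of Asteroid or unweighted ASTER against weighted methods. If the choice affects our answer, I will simulate genes on a plausible species tree, apply our exact absences, re-estimate trees and supports from the reduced alignments, and compare Robinson–Foulds errors over paired replicates.

Last, I will reconstruct succulence on each credible topology. If the number of origins changes, the team gets that range and the branches responsible.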